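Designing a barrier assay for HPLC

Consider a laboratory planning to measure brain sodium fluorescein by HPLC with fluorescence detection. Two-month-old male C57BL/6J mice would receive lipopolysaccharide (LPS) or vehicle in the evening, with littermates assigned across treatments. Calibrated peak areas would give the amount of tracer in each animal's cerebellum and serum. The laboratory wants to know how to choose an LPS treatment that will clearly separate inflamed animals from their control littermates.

Start with what a peak represents. Tracer in perfused tissue depends on both the barrier and the amount circulating, so define uptake as

U = (fluorescein per gram of tissue) / (fluorescein per microliter of serum).

The signal is U after LPS minus U after vehicle. HPLC can measure that difference precisely but cannot enlarge it. Moreover, U exists only for mice that reach collection. A usable dose must therefore lie above the threshold for clear leak and below the threshold for deaths.

For one evening injection in this strain, that interval may be empty. Leak can be inadequate at 3 mg/kg while 5 mg/kg already kills, whatever detector is used.

This leaves the schedule to adjust. Two evening doses of 2 mg/kg, a day apart, produce leak, and the limited evidence points to few deaths. That is an observation whose cause is unknown, and total dose or elapsed time might matter instead of repetition. Since laboratories differ in their results, build a small comparison into the setup:

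1. Under approved humane endpoints, distribute littermates among 2 mg/kg twice, 4 mg/kg once to match the total, and PBS controls for each.
2. Maintain a 12-hour light/dark cycle. Dilute O55:B5 LPS to 0.5 mg/mL in PBS, allowing stocks two thaws at most.
3. Dose intraperitoneally one hour into darkness, under red light. Give second injections 24 hours later, using the original weights.
4. A full day after the last injection, note survival and administer 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
5. After 45 minutes, anesthetize, take serum, perfuse and dissect. Run the extracts and compute U.

If neither schedule gives survivable leak clearly above vehicle, investigate lighting, LPS potency and the assay before altering doses. If the single dose does, retain it. If only the paired doses do, run the HPLC study with those.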